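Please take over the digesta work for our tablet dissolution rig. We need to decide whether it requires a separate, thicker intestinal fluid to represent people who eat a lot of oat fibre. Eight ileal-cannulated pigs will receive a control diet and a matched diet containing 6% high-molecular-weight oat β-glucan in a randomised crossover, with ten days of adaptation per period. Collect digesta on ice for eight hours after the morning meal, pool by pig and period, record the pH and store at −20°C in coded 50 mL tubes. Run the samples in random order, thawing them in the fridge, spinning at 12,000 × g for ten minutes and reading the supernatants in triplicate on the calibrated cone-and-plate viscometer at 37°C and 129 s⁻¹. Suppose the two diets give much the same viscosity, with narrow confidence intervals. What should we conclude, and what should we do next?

Narrow intervals would tell me that the thawed supernatants are alike, but the rig has to mimic what surrounds a tablet in the gut. I can set aside pig variation and run order, given the crossover and randomised readings. Ten days should make carryover small, and 6% high-molecular-weight β-glucan is a generous dose, so too little fibre is an unlikely explanation.

If the digesta really are thicker, the polymer responsible has to stay long and dissolved all the way to the viscometer, and I have no check on that. Ice should slow microbial breakdown during collection. Freezing worries me more, because slow ice formation in a 50 mL tube concentrates β-glucan and encourages aggregates or gel that may not redissolve in the fridge. Spinning at 12,000 × g would then send that material into the pellet, together with any swollen particles that thickened the original contents. I could be discarding the very difference I want, consistently enough to get excellent triplicates. Treating both diets identically is no protection, since only one has much β-glucan to lose. I consider this a substantial risk, though I can't predict its size.

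Reading at 129 s⁻¹ could also shrink a difference through shear thinning, but is unlikely to erase a large one. Alternatively, the polymer may truly be degraded before reaching the ileum. The frozen supernatants alone cannot distinguish that from a handling loss.

I would conclude only that the processed supernatants match, and leave the rig decision open. While the pigs are still cannulated, I'll collect fresh digesta on both diets and split each sample, reading one portion whole at 37°C with a vane or wide-gap geometry, one immediately after spinning, and one after the original freezing and spinning routine. If either fresh preparation is clearly thicker on β-glucan, I'll formulate a second fluid against the fresh values. If the diets match there too, I'll keep a single fluid, noting that the evidence applies to the distal small intestine.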